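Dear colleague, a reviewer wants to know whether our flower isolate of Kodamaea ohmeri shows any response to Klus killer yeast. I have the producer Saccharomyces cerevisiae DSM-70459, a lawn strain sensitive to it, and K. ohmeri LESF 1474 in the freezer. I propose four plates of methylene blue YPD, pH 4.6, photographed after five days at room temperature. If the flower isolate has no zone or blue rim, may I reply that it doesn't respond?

Zones form where growth is inhibited, and blue rims where cells die, so your photographs would answer only those questions. Beside DSM-70459, LESF 1474 shows neither, yet later forms a white halo enriched in elongated cells, without detectable killing. I can't tell you whether the flower isolate shares this, but if it does, your reply would be wrong.

Thaw LESF 1474 and run it in parallel. Score day five normally, keep everything until the control halo is plain, and record rings separately.

If your isolate forms one, count elongated and normal cells from ring and distant lawn across the four plates. For survival, dilute both samples to 1,000 cells/mL, spread 100 µL on YPD, and compare colonies three days later. Cure the producer on YPD with 5.0 µM cycloheximide, confirm that the Klus-encoding satellite RNA and killing of your sensitive lawn are gone, and spot it beside its parent. The known halo vanishes with curing; if yours does too, call it satellite-dependent.

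If only the control forms a ring, reply "no killing or halo by day N; cell shape not assessed."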